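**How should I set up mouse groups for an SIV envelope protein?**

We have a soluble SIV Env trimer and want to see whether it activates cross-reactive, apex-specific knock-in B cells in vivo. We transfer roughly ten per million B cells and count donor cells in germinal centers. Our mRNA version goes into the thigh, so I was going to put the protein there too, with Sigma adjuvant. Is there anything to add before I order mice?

**Best answer:** Donor counts in germinal centers depend on how an antigen is delivered as well as on what it binds. HIV apex trimer in your adjuvant can look inert intramuscularly while an identical intraperitoneal dose primes, so copying the mRNA injection could hand you a false negative.

Make intraperitoneal injection your main protein condition, and harvest spleens at days 8 and 13. Keep your thigh group, with inguinal nodes, to control for route. This advice rests on just one trimer and adjuvant, and those two groups will show whether it applies to yours.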